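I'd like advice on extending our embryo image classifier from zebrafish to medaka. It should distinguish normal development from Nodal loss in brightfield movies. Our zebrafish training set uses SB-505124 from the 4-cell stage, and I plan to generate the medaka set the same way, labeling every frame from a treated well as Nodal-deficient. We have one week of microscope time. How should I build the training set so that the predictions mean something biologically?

Training images like these come from drugging live embryos and letting the treatment stand in for the phenotype, so the labels are only as good as the embryos' response. Medaka exposed to a Nodal inhibitor ahead of the blastula stage can disintegrate. Support for this is limited to a little evidence in the Cab strain, and the reason is unknown. If it happened in your plates, you could lose the week or teach the model that debris means Nodal loss.

Build the set this way.

1. Separate the eggs with forceps and place them in 24-well plates at 28 °C. Use 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4 as the medium.
2. Let them reach stage 11, the blastula stage, before adding SB-505124 to 7.5 µM. This is the change that matters most. Give siblings matched solvent to supply the normal class.
3. Acquire images at 5-minute intervals between 8 and 45 hours after fertilization.
4. Judge each embryo at late segmentation, when scoring becomes reliable. Look for lost somites and severe central nervous system defects, often with cyclopia.
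5. Assign labels from that inspection, and put dying embryos in a separate class. Don't assume that early frames already show a visible defect.
6. Keep all frames of an embryo together when splitting training and test data, so that the model is tested on animals it has never seen.

Describe the positive class as inhibition from blastula onward, since any earlier signaling is spared and the block may be incomplete. The defects resemble those in zebrafish, so you don't need identical schedules to get corresponding classes.

If you also want earlier-treated examples, devote a few wells to drug and solvent from four cells, and check survival and defects at 45 hours before making more. Keep your zebrafish set as it is, and collect the main medaka set from stage 11.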